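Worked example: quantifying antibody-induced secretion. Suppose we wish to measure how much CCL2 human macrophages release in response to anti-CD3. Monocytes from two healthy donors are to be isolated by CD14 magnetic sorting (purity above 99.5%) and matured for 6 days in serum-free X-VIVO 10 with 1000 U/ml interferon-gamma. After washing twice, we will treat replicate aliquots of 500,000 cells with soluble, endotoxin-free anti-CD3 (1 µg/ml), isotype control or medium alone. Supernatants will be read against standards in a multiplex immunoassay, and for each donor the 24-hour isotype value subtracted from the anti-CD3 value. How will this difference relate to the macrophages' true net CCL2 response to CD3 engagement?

The difference should be a good estimate of each donor's net macrophage CCL2 response over 24 hours, within replicate error.

Because anti-CD3 is a T cell stimulus, we should ask whether carried-over T cells could inflate it. At above 99.5% purity, each aliquot would contain at most roughly 2,500, even if every contaminant were a T cell, and six days without added T cell growth factors gives them little reason to expand. T cells are also poor CCL2 producers compared with macrophages, which outnumber them at least 200 to one. They would have to act indirectly, chiefly through interferon-gamma, but so few cells would supply little compared with the 1000 U/ml that has already conditioned these macrophages. Any contribution should be minor.

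The isotype value accounts for basal secretion and ordinary Fc receptor binding, while the endotoxin-free preparation removes another likely stimulus. Subtracting it therefore leaves the response specific to anti-CD3. Multiplying that concentration difference by the culture volume gives the net CCL2 released per 500,000 cells.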